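A measurement that collects several things overstates whichever one it is named after.

Calcium added to a mild seaweed extract brings down a pellet often weighed as alginate, a gelling polysaccharide. Other polysaccharides come down too, so only analysis of the pellet's composition gives the true yield.

In maize leaves fed labelled carbon dioxide, the fraction of malate eventually labelled is taken as the fraction serving photosynthesis. Other malate pools probably acquire label slowly, making that plateau an upper bound.

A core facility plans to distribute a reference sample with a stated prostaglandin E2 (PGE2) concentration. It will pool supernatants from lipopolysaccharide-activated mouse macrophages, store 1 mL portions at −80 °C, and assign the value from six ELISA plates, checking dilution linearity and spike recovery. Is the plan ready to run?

The stated value assumes that the whole signal has one source. Additional sources push it upward, however reproducibly it is measured.

| Total | Target | Extra |
|---|---|---|
| Pellet weight | Alginate | Other solids |
| Labelling plateau | Photosynthetic malate | Probably slower pools |
| ELISA signal | PGE2 | Probably related lipids |

Every recipient could inherit an inflated value. The planned checks cannot exclude this, since cross-reacting lipids can dilute linearly and leave spike recovery intact.

The plan needs another measurement. PGE2 ELISAs can read high in activated macrophage supernatants, probably through other cyclooxygenase products. Reports conflict, so test this pool. Add 2–3 ng of deuterated PGE2-d4 to a portion before extraction, and quantify by liquid chromatography with tandem mass spectrometry, resolving PGD2 from PGE2. Assign that value, compare the ELISA with it, and label any ELISA-only figure "immunoreactive prostaglandins".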